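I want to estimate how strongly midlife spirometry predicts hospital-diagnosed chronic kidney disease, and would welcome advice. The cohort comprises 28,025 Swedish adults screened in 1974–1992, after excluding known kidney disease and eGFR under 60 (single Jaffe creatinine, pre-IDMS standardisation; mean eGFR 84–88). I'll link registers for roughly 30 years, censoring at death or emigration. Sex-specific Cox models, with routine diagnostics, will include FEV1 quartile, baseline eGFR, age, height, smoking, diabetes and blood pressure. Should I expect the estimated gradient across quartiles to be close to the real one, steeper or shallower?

The older creatinine assay could misclassify some people near the eGFR cut-off, but to distort the gradient it would have to hide appreciably more kidney disease in one FEV1 quartile than another. Its calibration error is shared across quartiles, and Jaffe methods tend to read high, which makes your exclusion stricter. With mean eGFR in the mid-80s, missed cases should be few, and you also adjust for baseline eGFR and count diagnoses over three decades. Censoring at death is appropriate for comparing diagnosis rates among people still alive. Expect the adjusted hazard ratios across quartiles to be close to the real gradient for hospital-diagnosed disease.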